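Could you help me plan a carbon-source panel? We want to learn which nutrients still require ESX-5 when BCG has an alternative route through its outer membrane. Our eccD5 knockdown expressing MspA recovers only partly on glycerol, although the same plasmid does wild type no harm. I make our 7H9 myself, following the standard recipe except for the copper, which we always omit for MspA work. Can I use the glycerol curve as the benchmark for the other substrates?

Redo that benchmark with the zinc left out too. Ordinary 7H9 zinc alone can hold back an MspA-expressing knockdown, even before repression, although wild type tolerates it. You could mistake that inhibition for poor nutrient use. Keep your iron, which should be harmless, and skip albumin and Tween in favour of tyloxapol. Rerun glycerol with porin and empty-vector strains, with and without repression, adding zinc and copper back individually in extra cultures. That check matters because the evidence is limited to one M. tuberculosis strain on glycerol. Then run your panel without either metal.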